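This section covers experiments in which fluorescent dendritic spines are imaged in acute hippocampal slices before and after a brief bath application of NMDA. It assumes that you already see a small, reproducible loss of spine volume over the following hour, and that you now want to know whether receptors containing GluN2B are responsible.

1. Use 2 µM conantokin-G, because it competes at the GluN2B glutamate site, where agonist binding triggers shrinkage without needing ion flow.
2. Apply it 40 minutes before recording and throughout, so the site is occupied when NMDA arrives.
3. Compare with vehicle 50–60 minutes after NMDA. Losing most of the shrinkage supports GluN2B dependence, though genetic confirmation is stronger because the peptide's selectivity is incompletely characterized.
4. Do not substitute Ro 25-6981. This allosteric inhibitor can halve the current yet leave shrinkage intact, making GluN2B look dispensable.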